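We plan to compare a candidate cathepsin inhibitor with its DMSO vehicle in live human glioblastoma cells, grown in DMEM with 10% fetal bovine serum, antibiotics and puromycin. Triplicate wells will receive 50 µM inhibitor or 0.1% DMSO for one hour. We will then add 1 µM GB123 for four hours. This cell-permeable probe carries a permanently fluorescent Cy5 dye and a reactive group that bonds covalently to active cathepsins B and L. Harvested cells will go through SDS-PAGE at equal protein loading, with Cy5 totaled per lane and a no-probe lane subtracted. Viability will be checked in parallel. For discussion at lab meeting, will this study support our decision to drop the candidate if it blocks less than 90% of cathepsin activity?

A 90% cutoff means your decision rests on the last tenth of the signal, so small backgrounds matter. DMSO at 0.1% is usually well tolerated, and puromycin and the antibiotics are common to both arms, so they should not distort the comparison. The candidate could kill cells at 50 µM, but your viability check covers that. Serum may bind some of it, although that is a fair part of testing performance in this medium.

The probe has four hours to bind irreversibly, so it could gradually capture enzyme released by a reversible inhibitor. That depends on your candidate's mechanism, and keeping the candidate present during labeling limits the effect.

The dye presents a more direct problem, because it shines whether or not the probe has reacted with a cathepsin. Unreacted probe retained in cells can run near the gel front, and probe attached to other proteins, including albumin carried over from the serum, can appear higher up. A whole-lane total counts all of this. Your no-probe lane contains no Cy5, so subtracting it removes only autofluorescence and scanner background.

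Suppose just 10% of the vehicle lane came from these sources. A candidate blocking 95% of cathepsin activity would leave those 10 units plus 4.5 of the other 90, and would score about 85%. With any background above 10%, even a perfect inhibitor would fail. Triplicates and equal loading would simply reproduce that error precisely.

As planned, the study would not justify dropping the candidate. I cannot predict your background, but I think the risk of a false rejection is substantial. Quantify only the cathepsin B and L bands, at roughly 25 to 35 kDa, and include cells pretreated with a saturating, permeable cathepsin inhibitor such as E-64d before the probe, to define complete blockade. You can then tell lab meeting that the cutoff applies to the span between vehicle and that floor, measured as sustained inhibition over four hours.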